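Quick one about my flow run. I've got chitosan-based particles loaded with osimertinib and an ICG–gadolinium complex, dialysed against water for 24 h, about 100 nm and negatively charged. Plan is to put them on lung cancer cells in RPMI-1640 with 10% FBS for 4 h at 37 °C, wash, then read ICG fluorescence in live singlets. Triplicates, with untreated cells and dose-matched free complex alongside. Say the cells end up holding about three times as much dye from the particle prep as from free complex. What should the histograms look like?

Let's follow a particle into the well. Within minutes it meets salt and acquires a serum protein coat. Could it clump or fall apart? Some change is likely, but negative, protein-coated particles often stay dispersed. We would need substantial aggregates landing on only some cells to split the histogram, and extensive early release would make the preparation behave like free complex, which fits poorly with our threefold difference.

Now we take the cell's view. It endocytoses for four hours, generally too briefly for osimertinib to kill it, and keeps most internalised material through a prompt, cold wash. Closely packed ICG can self-quench, so fluorescence may understate dye content. That would need to cut brightness per molecule by two-thirds to erase our difference, whereas release and protein binding inside cells tend to restore it.

We should therefore expect three single, roughly bell-shaped peaks on a log axis: untreated lowest, free complex to its right, and particles furthest right. The whole particle population should shift, with a background-subtracted median around three times that of free complex, or somewhat less with residual quenching. That is about half a decade, so the treated peaks will probably overlap. Both may be nearly 100% positive, so we compare medians.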